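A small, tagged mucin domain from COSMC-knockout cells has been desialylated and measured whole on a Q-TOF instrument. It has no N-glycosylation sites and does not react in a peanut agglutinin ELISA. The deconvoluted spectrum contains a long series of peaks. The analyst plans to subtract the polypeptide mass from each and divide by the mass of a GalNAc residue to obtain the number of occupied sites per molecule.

Each peak is the polypeptide mass, P, plus its glycans. Every occupied site contributes one GalNAc, and simple division assumes nothing extends it. However, COSMC is only the chaperone for the synthase C1GALT1, whose gene remains. Some sites may still gain galactose, forming core 1 at levels the ELISA misses.

With a Tn sites and b core 1 sites, the mass in daltons is:

M = P + 203.0794a + 365.1322b

Writing n = a + b for the occupied sites gives:

M = P + 203.0794n + 162.0528b

Fit both n and b as whole numbers, with b between zero and n. Core 1 predicts weak satellites 162.0528 Da above the main ladder, which simple division would discard or miscount. Their heights give only rough proportions.

Intact mass establishes composition alone. To confirm, search a digest for HexNAc and Hex1HexNAc1 together, look for m/z 366.140, and localize by electron transfer. Reports conflict, so test for satellites without presuming them. Where core 1 is unacceptable, switch to a C1GALT1 knockout and measure again.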